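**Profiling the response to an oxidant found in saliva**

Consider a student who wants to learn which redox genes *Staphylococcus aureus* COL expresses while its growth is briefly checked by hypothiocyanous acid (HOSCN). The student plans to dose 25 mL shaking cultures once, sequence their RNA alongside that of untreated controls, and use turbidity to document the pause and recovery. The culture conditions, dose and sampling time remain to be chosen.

The medium determines whether the pause occurs. In LB, about 135–250 µM HOSCN arrests mid-log COL for one to two hours, after which normal growth resumes. Supplemented RPMI is tempting as a way to limit quenching, but for unknown reasons even 250 µM produces no notable delay there, and a sound stock can appear inactive.

The student should therefore grow the cultures in LB to an OD540 of 0.5. As a workable default, add 176 µM fresh HOSCN, give controls an equal volume of buffer, and collect RNA 30 minutes later.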